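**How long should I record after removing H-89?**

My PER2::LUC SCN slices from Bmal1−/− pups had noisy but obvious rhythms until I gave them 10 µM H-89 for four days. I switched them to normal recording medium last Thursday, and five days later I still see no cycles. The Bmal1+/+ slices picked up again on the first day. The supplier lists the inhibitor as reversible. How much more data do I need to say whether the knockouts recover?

Most people would simply keep waiting, but that is likely to underestimate recovery. After prolonged H-89, Bmal1−/− slices mostly resume only once the medium is replaced a second time, despite the drug's reversibility and the quick return in normal slices. Transfer every insert, including controls, to a new dish of 1.2 mL warm, drug-free medium with 0.1 mM luciferin. Record at 36 °C for at least seven more days, and count only recurring peaks. This pattern is not widely confirmed, so note how many slices restart after each replacement.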